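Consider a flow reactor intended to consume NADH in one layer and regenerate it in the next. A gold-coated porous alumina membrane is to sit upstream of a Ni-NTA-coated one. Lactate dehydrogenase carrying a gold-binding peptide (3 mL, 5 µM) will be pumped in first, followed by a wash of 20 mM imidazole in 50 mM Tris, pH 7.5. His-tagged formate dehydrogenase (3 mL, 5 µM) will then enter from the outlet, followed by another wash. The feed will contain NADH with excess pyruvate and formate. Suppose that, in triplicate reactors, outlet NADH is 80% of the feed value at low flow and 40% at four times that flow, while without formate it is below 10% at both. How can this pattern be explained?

The loading directions matter because the two enzymes need to occupy separate layers. Lactate dehydrogenase that escapes the gold passes through the Ni-NTA membrane, where any that stuck could consume regenerated NADH. However, it has no His tag, and 20 mM imidazole should remove most weakly bound protein. Formate dehydrogenase enters from the outlet and so meets its own support first. The data also argue against substantial mixing: with the enzymes intermingled, NADH would fall from its feed value toward a steady level, and faster flow would leave as much or more at the outlet. Here it leaves less.

The pattern therefore reflects sequential reactions with different capacities. Without formate there is no regeneration, and outlet NADH below 10% shows that lactate dehydrogenase consumes nearly all of it even at the higher flow. The second layer receives mostly NAD+ in both cases, so outlet NADH mainly reports how much formate dehydrogenase can reduce in the time available.

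As a rough check, first-order regeneration of 80% corresponds to a rate constant times residence time of about 1.6. Quadrupling the flow cuts that to 0.4, giving about 33% regeneration. Adding the small amount of NADH that survives the first layer brings this close to the observed 40%.

Regeneration is limited by residence time in the formate dehydrogenase layer. Recovering more NADH at high flow calls for more of that enzyme or additional downstream membranes.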